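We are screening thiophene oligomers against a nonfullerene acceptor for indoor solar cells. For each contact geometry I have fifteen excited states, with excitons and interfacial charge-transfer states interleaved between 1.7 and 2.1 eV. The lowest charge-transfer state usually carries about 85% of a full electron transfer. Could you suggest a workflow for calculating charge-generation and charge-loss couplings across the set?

Most workflows apply fragment charge difference to two states at a time, which can badly exaggerate your loss channel. Exciton mixing adds a spurious piece to the charge element connecting the ground and charge-transfer states, and the formula multiplies it by nearly 2 eV. Loss couplings may be 30–100 times too big, making rates three to four orders of magnitude too fast. Generation couplings tend to stay within a factor of three, higher or lower. Your 85% transfer does not tell you which contacts are safe.

I would use the multistate version for every geometry. Assemble the donor-minus-acceptor charge matrix over the ground state and all fifteen excited states, keeping the bright excitons. Diagonalize it and sort the eigenvectors into neutral ones, near 0, and charge-transfer ones, near ±2. Express the Hamiltonian in that basis, then diagonalize each block separately. The elements linking the blocks are what you need.

Not every group sees this effect, so begin with a few contacts, compare both treatments, and add higher states until the loss couplings stop drifting. Do not rescale the others by a common factor, because some couplings may hardly change.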